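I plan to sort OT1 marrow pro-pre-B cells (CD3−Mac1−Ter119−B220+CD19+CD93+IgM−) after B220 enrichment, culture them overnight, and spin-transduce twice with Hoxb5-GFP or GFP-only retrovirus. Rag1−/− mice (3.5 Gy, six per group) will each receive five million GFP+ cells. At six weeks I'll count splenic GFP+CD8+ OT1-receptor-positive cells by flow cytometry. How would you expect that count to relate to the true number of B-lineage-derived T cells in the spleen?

Your count depends on GFP marking the right cells and staying on, so I would consider both directions of error.

Contaminating OT1 T cells could expand considerably in Rag1−/− hosts. However, they would have to escape your CD3-negative, CD19-positive sort and then be transduced, which requires division that B-cell culture conditions hardly favour. The GFP-only group would also expose them. Stray multipotent progenitors are harder to exclude, because Hoxb5 might selectively expand them, but enrichment followed by that marker combination should leave very few. Sustained GFP-positive myeloid output would be a warning, while immunoglobulin heavy-chain VDJ rearrangements in sorted T cells would directly support B-lineage origin.

In the other direction, retroviral expression can fade during a lineage change, hiding real converts. Your gate also omits any CD4 cells or cells using endogenous receptors. The OT1 transgene strongly favours CD8 cells bearing that receptor, though, and silencing over six weeks is more likely to remove a minority than most of them. Since the hosts make no mature T cells, you can size both losses by counting all CD3-positive, TCRβ-positive cells in the same spleens.

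I would expect your count to be a reasonable, somewhat low estimate of B-lineage-derived splenic T cells, with a clear population in Hoxb5 recipients and few or none in controls. Report it as GFP-positive OT1 CD8 T cells per spleen. It includes proliferation after conversion, so it will not tell you how many B-cell precursors originally converted.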